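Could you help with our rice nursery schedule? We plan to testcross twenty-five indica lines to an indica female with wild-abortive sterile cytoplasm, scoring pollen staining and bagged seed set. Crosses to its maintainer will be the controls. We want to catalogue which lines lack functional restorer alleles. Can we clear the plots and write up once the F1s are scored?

Many would raise indica–japonica hybrid sterility, but all your parents are indica.

My concern is that you would declare genes nonfunctional after seeing them in just one hybrid each. Fertility depends on the whole genotype, so its absence cannot identify the responsible locus. Your catalogue could thus list carriers as noncarriers.

In wheat with Aegilops kotschyi cytoplasm, a nearly sterile F1 doesn't prove Rf(multi) weak or absent, even with fertile controls. Normal seed set can return after one backcross at the same dose. That observation is thinly documented and unexplained, so for rice it is only a reason to check.

Keep the sterile F1s, pollinate them with the maintainer, and reserve another season. Use linked markers to select progeny carrying the candidate's Rf3 and Rf4 regions, then compare bagged seed set with that of known restorer heterozygotes. Recovery would indicate functional restoration. Catalogue alleles as nonrestoring only after further backcrosses and a second female confirm it.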